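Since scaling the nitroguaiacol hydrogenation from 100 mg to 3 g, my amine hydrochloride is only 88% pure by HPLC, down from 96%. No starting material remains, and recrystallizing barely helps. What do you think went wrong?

My best bet is that the larger run was starved of hydrogen, letting the intermediate hydroxylamine accumulate. If HCl was in the flask, that can turn into a ring-chlorinated amine, whose salt readily crystallizes with yours. In an alcohol, you can get some alkoxy product the same way.

If you added the acid only afterward, air oxidation during the longer filtration and concentration becomes likeliest, since free aminophenols oxidize quickly. Less likely are azo or azoxy dimers from a slow reduction, or N-alkylation from long contact with an alcohol over palladium.

Run LC-MS on both batches to see whether the original impurity has grown. With product at 140 in positive mode, a 3:1 pair at 174/176 means chlorination. Colored material near twice the mass suggests oxidation or dimers, while 154 or 168 suggests N-methyl or N-ethyl. Make samples fresh in acidic diluent so they don't oxidize in the vial.

For the repeat, leave out the HCl and use about 300 mg of wet 10% Pd/C (dry basis) in 60 mL methanol, with the vessel no more than a third full. Shake hard at 40 to 50 psi and watch the exotherm. You need about 1.3 L of hydrogen, so a single balloon with gentle stirring may not keep up. Stop when uptake ends and HPLC shows completion, then filter under nitrogen straight into 1.1 equiv HCl, keeping the cake wet because it can ignite. Switch to EtOAc or THF if you find N-alkylation, and check the changes on 500 mg first.

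To rescue chlorinated material, rehydrogenate with fresh Pd/C and 2 to 3 equiv triethylamine, then wash out the triethylamine salts before remaking the hydrochloride. For oxidation products, try charcoal in degassed dilute HCl, concentrate and crystallize from ethanol/ether. If neither works, purify the N-Boc derivative on silica and deprotect with HCl.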